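After a week at −20 °C, crude yeast membranes can have much less proton pump activity, even with glycerol added for protection. Other enzymes keep generating signal and can disguise the loss. Cold storage tends to leave a sample's sturdiest activities overrepresented.

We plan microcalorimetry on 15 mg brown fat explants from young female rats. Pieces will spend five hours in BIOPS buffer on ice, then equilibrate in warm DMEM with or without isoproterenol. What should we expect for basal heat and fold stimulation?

This plan likewise relies on a protectant to carry every function through the cold. The likely matches are:

- Freezing corresponds to the iced hold.
- Glycerol corresponds to BIOPS.
- Pump activity corresponds to basal heat.
- Residual signal corresponds to stimulated heat.

In mouse brown fat, such handling can halve basal output despite rewarming while sparing stimulated output, by an unknown mechanism. For rats, a low baseline and exaggerated stimulation are therefore suspicions to test.

Compare basal heat per gram in fresh pieces, iced pieces, and pieces held at 37 °C in high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin. Mouse explants tolerate six hours in that medium without detectable loss. Adopt it if the rat baseline also matches fresh tissue, and do not accept a strong isoproterenol response as a substitute.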